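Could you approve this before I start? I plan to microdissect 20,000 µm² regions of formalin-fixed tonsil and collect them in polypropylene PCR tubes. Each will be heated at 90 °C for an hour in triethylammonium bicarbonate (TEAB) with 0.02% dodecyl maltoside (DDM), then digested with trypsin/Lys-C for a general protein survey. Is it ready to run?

Formalin crosslinks are the obvious concern, but your heating step addresses them.

I also looked at the detergent, because an additive that prevents losses to surfaces can become a net cost where little would have stuck anyway. With similar tissue in droplets hanging from Teflon, DDM can lower identifications, and plain 25 mM TEAB is the better starting point. The cause is unknown and laboratories disagree, so you should compare with and without DDM if you ever adopt that format.

The case for omitting it, however, comes from hanging droplets, where there is probably little adsorption to prevent. Your digest will wet polypropylene walls, which can take up a substantial share of such a small sample. That is the very loss DDM is routinely used against, and its behaviour in hanging droplets gives you no reason to abandon it. Keep the 0.02% DDM and run the plan as written.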